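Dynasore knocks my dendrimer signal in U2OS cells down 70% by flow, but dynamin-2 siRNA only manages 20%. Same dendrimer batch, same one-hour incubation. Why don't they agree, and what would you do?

My bet is that dynasore overstates the dynamin dependence, since it also disturbs membrane cholesterol and actin and inhibits fluid-phase uptake even in cells lacking dynamin. The siRNA may also understate it, because residual dynamin-2 or dynamin-1 can sustain uptake.

I'd run a 5 to 10 minute fluorescent transferrin pulse with an acid wash under both treatments, and blot for dynamin-2 at 72 hours. If siRNA blocks transferrin but spares the dendrimer, suspect dynasore's side effects and test macropinocytosis with EIPA and 70 kDa dextran. If transferrin still enters, improve the knockdown, target both isoforms or express dynamin K44A.

Match the media too. Dynasore is usually used without serum, which itself changes dendrimer uptake, so each treatment needs its own matched control.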